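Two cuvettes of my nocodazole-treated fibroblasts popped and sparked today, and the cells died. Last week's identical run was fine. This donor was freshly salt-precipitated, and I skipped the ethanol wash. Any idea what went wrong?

Salt carried over in the donor is the likely culprit. The 70% ethanol wash removes the precipitation salt, and without it the sample can become conductive enough to arc. Nocodazole makes cells fragile, but doesn't cause sparks.

To clean up the donor, add 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, chill for 30 minutes, and spin at top speed for 15 to 20 minutes. Wash the pellet twice with 70% ethanol, remove the last drops, and air-dry briefly. Dissolve it in sterile water at 1 to 2 µg/µL and remeasure the concentration. A cleanup column also works if it suits the donor's size. Keep DNA below a tenth of the cuvette volume.

Before using more cells, pulse buffer alone, then buffer with cleaned donor, in new cuvettes. If neither arcs, go ahead. If only the donor arcs, desalt it again or use last week's prep. If buffer alone arcs, look for bubbles, a low fill volume or moisture on the outside, then check the buffer, cuvette gap and program. Compare the resistance or time constant with last week's if your machine logs it, as a lower value points to excess salt.

Discard the arced cuvettes, wipe the holder contacts with the power off, and start with freshly treated cells rather than extending today's nocodazole block.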